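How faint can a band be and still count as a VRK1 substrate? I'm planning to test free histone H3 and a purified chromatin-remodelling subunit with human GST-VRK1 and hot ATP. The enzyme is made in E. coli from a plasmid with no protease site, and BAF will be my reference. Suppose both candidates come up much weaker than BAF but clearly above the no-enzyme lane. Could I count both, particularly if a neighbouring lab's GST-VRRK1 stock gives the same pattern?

Accepted answer: Brightness won't decide this. What counts is whether the bands are still there when the kinase has no GST on it.

For free H3, expect the answer to be no. GST-VRK1 radiolabels it, but cleaved, His-tagged and FLAG-tagged VRK1 do not do so detectably. All of them label BAF, and removing GST leaves that labelling unchanged, so your reference lane gives no warning. Borrowing the neighbours' stock won't help either, as the same fusion design can produce the same artefact.

You can't predict the remodelling subunit's behaviour from H3. Assign any band to the fusion preparation by default, and test it as follows.

1. Since your construct can't be cleaved, move the same VRK1 coding region into a His-tag or FLAG-tag vector and purify that protein. Make it your main enzyme.

2. Quantify it and the GST fusion, and convert to molar concentrations using each protein's own molecular mass. Use the same molarity in every reaction.

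3. Assemble six reactions together, pairing each enzyme with BAF, H3 and the remodelling subunit. Keep your no-enzyme lanes, and hold the buffer, ATP and incubation time constant.

4. Choose a reaction time and exposure that leave the signals below saturation. You may need a short exposure for BAF and a longer one for the faint bands, but always compare the two enzymes on the same image.

5. Confirm that the enzymes label BAF comparably. Otherwise, a missing candidate band might just reflect a poor preparation.

6. Now compare each candidate across the two enzymes. A band that disappears while BAF holds steady depends on the GST preparation.

Don't claim free H3 from the fusion's band. Count the remodelling subunit as an in vitro substrate, even a weak one, if the small-tag enzyme labels it.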